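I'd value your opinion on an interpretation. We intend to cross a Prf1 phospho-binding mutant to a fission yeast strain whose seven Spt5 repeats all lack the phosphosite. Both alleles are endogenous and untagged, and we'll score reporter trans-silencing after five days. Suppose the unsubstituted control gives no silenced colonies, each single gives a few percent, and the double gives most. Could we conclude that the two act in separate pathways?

People will ask about interference from an epitope tag, but you have none.

Consider instead that one allele bundles the intended substitution with a deletion. Controls that test such a deletion alone, or with just one other change, cannot show what it does when everything is combined. It may remove protection that only the double mutant needs.

Your deletion is eleven of Spt5's eighteen repeats. For this pair and assay, the missing length produces just the synergy you describe, while the native array supports a shared pathway. How length provides the buffering is unresolved, but your conclusion would split functions that belong together.

You could claim synergy only on the shortened array, in what is really a triple mutant. The clean control doesn't rescue the broader claim, nor would finding that phosphosite loss alone looks the same at full length. Synthesise an eighteen-repeat array with every site substituted, integrate it at spt5, and compare all eight combinations of length, site and Prf1 genotype in biological replicates. Make your assignment from the full-length double, which you should expect to remain near the stronger single.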